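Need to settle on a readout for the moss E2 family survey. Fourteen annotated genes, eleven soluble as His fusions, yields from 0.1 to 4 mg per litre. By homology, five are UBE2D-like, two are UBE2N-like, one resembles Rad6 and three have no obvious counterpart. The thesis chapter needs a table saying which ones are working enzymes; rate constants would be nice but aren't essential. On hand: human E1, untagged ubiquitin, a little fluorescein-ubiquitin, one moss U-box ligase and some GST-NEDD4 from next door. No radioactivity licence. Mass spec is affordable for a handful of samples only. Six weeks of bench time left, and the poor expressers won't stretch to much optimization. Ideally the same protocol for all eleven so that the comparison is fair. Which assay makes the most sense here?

Use an E1-dependent thioester charging assay on nonreducing SDS-PAGE. It needs no matching ligase, so it treats all eleven fairly, and takes under 1 µg of E2 per lane.

1. Mix 100 nM E1, 2 µM E2 and 30 µM untagged ubiquitin in 20 µL of 50 mM HEPES pH 7.5, 100 mM NaCl, 5 mM MgCl2 and 2 mM ATP. Keep carried-over DTT below about 0.1 mM.
2. Incubate at 25 °C, sampling at 5 and 30 minutes into nonreducing buffer without boiling.
3. Include a no-ATP reaction and a duplicate sample heated with 100 mM DTT. Start with your best UBE2D-like expresser as the likely positive control.
4. Stain a 15% gel with Coomassie. Score an ATP-dependent, DTT-sensitive shift of about 8 kDa as positive, and repeat on another day.

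Save the fluorescein-ubiquitin for faint or dirty preps, or use an anti-His blot. Use mass spec to confirm the identity of negatives.

With time left, test autoubiquitination with the U-box ligase and NEDD4 as a second column. Call it transfer only if the E2 charges and its catalytic Cys-to-Ala mutant gives no smear, since an inactive E2 can sometimes support a HECT smear. Without mutants, label it "supports conjugate formation". Negatives there may just be mismatches. The UBE2N-like pair usually need a UEV partner to build chains, so try them with and without one, looking for monoubiquitination and free chains too.

Label the main column "forms a ubiquitin thioester" and failures "not detected with human E1". Check those for a catalytic cysteine and resemblance to SUMO or RUB E2s.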